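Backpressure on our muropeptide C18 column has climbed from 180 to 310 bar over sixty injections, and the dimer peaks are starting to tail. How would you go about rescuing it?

The likeliest cause is a fouled guard or inlet frit, from fine debris or residual protein in the digests.

1. Locate the blockage by measuring pressure without the column, then with only the guard. Replace a blocked guard or inline filter, which may fix both symptoms.
2. Disconnect the detector and flush with 20 column volumes of 5 percent methanol in water at half flow and about 40 °C. This removes salts, which matters because phosphate precipitates in high organic.
3. If the manufacturer permits, reverse the column for washing. Many sub-2-micron columns should not be backflushed.
4. Run 10 to 20 volumes each of 50 percent acetonitrile, pure acetonitrile and isopropanol, slowing down for the viscous isopropanol. For stubborn protein, try repeated water to acetonitrile gradients with 0.1 percent TFA, unless the column is used for MS.
5. Return through unbuffered 5 percent methanol, equilibrate in the normal direction and inject a familiar digest.

Pressure near 200 bar and symmetrical dimers mean it has worked. If pressure recovers but tailing persists with fresh buffer and remade fittings, the bed is probably damaged and I would replace the column.

To prevent a repeat, heat-inactivate the muramidase, then spin hard and filter at 0.2 microns after the final pH adjustment, since acidification can bring down fresh precipitate.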